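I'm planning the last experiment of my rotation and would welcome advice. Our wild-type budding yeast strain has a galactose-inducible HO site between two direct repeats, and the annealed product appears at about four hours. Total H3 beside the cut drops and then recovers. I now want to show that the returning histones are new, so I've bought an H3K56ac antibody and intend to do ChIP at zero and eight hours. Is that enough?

That design could show nothing even if plenty of new histone arrives. ChIP sees only the acetylation that survives until fixation, and sirtuins appear to remove H3K56ac from repaired chromatin too quickly for it to accumulate. The most important change is to inhibit them.

1. Split your culture and give one half 25 mM nicotinamide. Adding it with the galactose ensures that it is there before reassembly. Keep it present until the last harvest.
2. Take an uncut sample from each half, then collect closely around product formation. Every half hour from three to six hours is a reasonable first attempt, with a few points on either side. The signal fades even with the drug, so eight hours may be too late.
3. Measure cutting and repair in both halves, in case treatment shifts the schedule.
4. Divide each chromatin preparation between H3K56ac and total H3 IPs. Amplify a site about 0.6 kb from the cut and a locus that is never cut.
5. Compute R = (H3K56ac IP/input)/(H3 IP/input), and divide by the corresponding starting R. Graph each locus by itself, since nicotinamide can raise acetylation across the genome.
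6. Blot for Rad53 phosphorylation to see whether the drug changes the checkpoint response.

The result that supports your idea is a short-lived rise beside the break in treated cells, with no similar rise at the control locus. Expect the untreated half to be roughly flat. That would not contradict the reassembly you already see with total H3.

If the treated half is flat too, check that the drug worked with a bulk H3K56ac immunoblot, and test your antibody on an rtt109 deletion. Also consider whether transcription through your amplicon gives it a high baseline.

Support for this approach is narrow, and fast removal is inferred from the inhibitor's effect, so let your own replicates establish the height and timing of the peak.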